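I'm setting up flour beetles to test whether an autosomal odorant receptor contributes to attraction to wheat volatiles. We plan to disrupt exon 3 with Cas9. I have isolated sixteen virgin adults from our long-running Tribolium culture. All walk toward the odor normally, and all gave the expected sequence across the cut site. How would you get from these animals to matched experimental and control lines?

First count their copies of exon 3, since neither of your checks does that. A beetle with a recessive deletion across the primer sites behaves normally and yields normal sequence from its remaining copy. Its descendants could include receptor-null controls.

1. Run replicate qPCR for exon 3 and a single-copy autosomal reference on all sixteen, after checking that both assays amplify with close to 100% efficiency.

2. Calculate ΔCt as target Ct minus reference Ct. Subtract the ΔCt of a verified two-copy sample to get ΔΔCt, then calculate 2^(−ΔΔCt). Accept beetles near 1 and reject those near 0.5.

3. Mate accepted beetles in single pairs. Recheck dosage and odor attraction in their progeny before merging families.

4. If any beetle's target repeatedly fails while the reference works, treat that as a possible genotype and test neighboring exons to map the gap.

5. Once you have edited lines, call an animal homozygous only if it has two copies and both parents carried the edit.

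Your culture may well be free of deletions, but sixteen good reads cannot establish that.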